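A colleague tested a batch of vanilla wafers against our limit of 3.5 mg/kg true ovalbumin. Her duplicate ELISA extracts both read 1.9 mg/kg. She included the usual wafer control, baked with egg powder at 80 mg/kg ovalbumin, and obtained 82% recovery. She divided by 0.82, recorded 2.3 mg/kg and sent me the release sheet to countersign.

I cannot countersign, because her control is over twenty times the limit. Recovery of baked egg can fall to roughly 35–40% at trace levels, which would mean about 5 mg/kg here, and matching duplicates would not reveal it. That estimate has limited support, so she should hold the batch and measure recovery in wafers with egg added before baking, at zero and about 1.75, 3.5, 7 and 17.5 mg/kg of finished product. She should interpolate between these, releasing only if the batch reads below an independent reference at the limit by more than the measurement uncertainty.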